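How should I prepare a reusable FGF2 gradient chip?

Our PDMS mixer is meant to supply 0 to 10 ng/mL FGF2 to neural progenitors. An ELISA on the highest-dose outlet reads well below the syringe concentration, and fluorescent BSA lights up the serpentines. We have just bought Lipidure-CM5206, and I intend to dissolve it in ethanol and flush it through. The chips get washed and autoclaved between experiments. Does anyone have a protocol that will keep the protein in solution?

**Best answer:** Apply it at 0.5 wt% from ethanol and chloroform mixed 1:9 by volume. The solvent is the decision that matters most. With ethanol alone, your serpentines may bind nearly as much protein as they do now.

The likely reason is mechanical. Chloroform expands the PDMS network enough for polymer chains to slip in, and the network grips them as it contracts. Ethanol causes very little expansion and probably leaves only a loose deposit.

1. Complete all plasma bonding first.
2. Working in a fume hood, combine 2 mL absolute ethanol with 18 mL chloroform. That weighs 28.4 g, so add 28.4 × 0.005/0.995 g of polymer, or about 143 mg.
3. Load and empty the mixer with a glass syringe and PTFE tubing. Keep polystyrene dishes and acrylic holders away, as chloroform attacks them. Find a contact time on a sacrificial chip, beginning with a short exposure and watching for deformation or lifting.
4. Leave the area where the progenitors must attach uncoated.
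5. Dry until the chip has its original dimensions and has stopped losing weight, because retained chloroform is toxic to cells. You could start with a night of venting and then vacuum, although that schedule is unvalidated.
6. Sterilise, flush with buffer and add medium.

To verify the result, perfuse bare, ethanol-coated and mixture-coated chips for three hours with about 0.2 mg/mL FITC-BSA in medium. Use 5 µL/min for a channel 1 mm by 200 µm. Rinse with water, take confocal images at matching settings and compute (coated − background)/(bare − background). Only the mixture should give distinctly darker walls.

The blocking withstands several rounds of ethanol washing and heat sterilisation, but the evidence is slim, so retest after your autoclave routine. Repeat the FGF2 ELISA too, remembering that matrix under the cells can still capture growth factor.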